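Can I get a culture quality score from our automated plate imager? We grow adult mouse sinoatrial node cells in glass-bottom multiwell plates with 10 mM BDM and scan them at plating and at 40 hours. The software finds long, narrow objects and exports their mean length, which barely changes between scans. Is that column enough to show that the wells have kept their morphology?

No, because your filter discards cells that round up. BDM cultures generally shorten and round like untreated ones, leaving a few normal spindles for your software to find.

Reanalyze whole fields with rounded cells included. Export midline length, cells per field and 100 × elongated cells / all cells. To maintain length and spindle percentage, culture in 20 µM (S)-nitro-blebbistatin. Regular blebbistatin near 6.5 µM maintains length with slightly fewer spindles. Findings differ among labs, so confirm this in parallel wells from each isolation, including untreated wells.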